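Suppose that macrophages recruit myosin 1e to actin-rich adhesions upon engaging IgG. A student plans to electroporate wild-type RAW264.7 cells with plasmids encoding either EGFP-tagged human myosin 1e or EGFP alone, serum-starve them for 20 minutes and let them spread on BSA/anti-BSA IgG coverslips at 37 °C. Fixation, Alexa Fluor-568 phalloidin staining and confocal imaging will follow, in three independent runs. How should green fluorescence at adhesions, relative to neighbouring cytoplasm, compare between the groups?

Your comparison depends on the fusion behaving like native myosin 1e. A tag or excess protein could misplace it, and RAW264.7 cells are not primary macrophages. To change the answer, though, these differences would have to abolish recruitment or hide it under unbound protein. RAW264.7 cells have functional Fc receptors and spread on IgG, myosin 1e is well conserved between human and mouse, and EGFP generally leaves its membrane-binding and SH3 regions functional. Very high expression could flatten the contrast, but that is unlikely in moderately bright cells. The main limitation is how far you can extend the result to the endogenous protein.

I would also consider whether adhesions could look bright simply because more cytoplasm lies in the optical section there. That can produce small local differences, but it affects free EGFP too, so your control measures it. It should be minor beside real recruitment if you compare each adhesion with immediately adjacent cytoplasm in the same ventral plane.

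You should therefore see a higher adhesion-to-cytoplasm ratio with EGFP-myosin 1e than with EGFP alone. The fusion should concentrate at or closely around the phalloidin-positive puncta, giving a ratio clearly above one, while free EGFP should remain diffuse, with a ratio near one. The size of the enrichment will depend on expression level, but the plan should show the difference as it stands.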